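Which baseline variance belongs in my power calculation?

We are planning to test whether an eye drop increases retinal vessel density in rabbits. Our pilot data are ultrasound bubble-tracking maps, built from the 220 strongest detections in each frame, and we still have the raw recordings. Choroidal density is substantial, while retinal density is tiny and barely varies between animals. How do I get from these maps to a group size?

Ordinarily you would use the pilot variance, but yours may reflect discarded signal. Keeping 220 detections can eliminate the faint retina even with fewer real bubbles present. This isn't widely validated, so check by dropping only that restriction and seeing whether retinal branches become distinguishable from vitreous noise.

False detections make that output unusable for power calculations too. Before localizing again without the restriction, align frames, remove tissue clutter, subtract one standard deviation of vitreous intensity and split opposing flows. Estimate variance from the tracked maps once the vitreous is essentially empty.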